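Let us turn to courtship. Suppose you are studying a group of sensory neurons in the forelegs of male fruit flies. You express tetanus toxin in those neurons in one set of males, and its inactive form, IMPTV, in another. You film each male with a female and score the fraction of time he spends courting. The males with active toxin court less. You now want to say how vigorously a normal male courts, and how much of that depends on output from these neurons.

Which of your males is normal? Possibly neither. IMPTV cannot cleave synaptobrevin, yet expressing it can weaken a behavior, leaving animals partway between unaffected and silenced. Your control may therefore underestimate courtship.

So repeat the experiment with a third group that expresses neither protein: males carrying UAS-TNT and the driver's empty landing site. Match the backgrounds, film all groups together, and include driver-only males to check GAL4 itself.

Call the non-expressing mean B, the IMPTV mean I and the active-toxin mean T. B answers your first question. For the second, obtain Tukey confidence intervals on three differences. B − T is everything lost. B − I is what was lost without cleavage. I − T is the further loss from synaptic block, provided expression is comparable.

If I lands in the middle, say that silencing contributes and that some of the deficit may be nonspecific. If I sinks as low as T, you cannot credit silencing. Your driver may show no such impairment, but until you measure B, say that normal courtship is unmeasured and may be higher.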